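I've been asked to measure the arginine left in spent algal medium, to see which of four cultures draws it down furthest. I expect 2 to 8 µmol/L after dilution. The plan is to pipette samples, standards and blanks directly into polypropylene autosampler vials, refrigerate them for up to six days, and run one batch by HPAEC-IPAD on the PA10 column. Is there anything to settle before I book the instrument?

Dilute arginine and a long wait would worry me if I were using unwashed glass. One supplier's glass vials are known to add a peak at arginine's position that enlarges with storage and pushes readings up. Everything here goes into polypropylene, though, where water gives only a slight negative signal that stays stable over a refrigerated week. I have no reason to add vial washing or change containers. I'll book the run, calibrate normally with my usual blanks, and compare the four cultures as planned.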